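Thin tubules, drawn out along microtubules, can carry cargo away from the Golgi even when its sorting machinery has failed. Remove the sorting factor AP-1, and fluorescent cargo drains at about the normal speed. Only with microtubules disrupted does the delay show. The general point is that a working bypass makes a broken route look dispensable.

Now take that idea to the chemistry bench.

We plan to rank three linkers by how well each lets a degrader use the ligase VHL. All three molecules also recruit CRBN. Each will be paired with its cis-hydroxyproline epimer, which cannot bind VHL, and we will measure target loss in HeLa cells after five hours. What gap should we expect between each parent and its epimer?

Notice that we are closing one exit and counting only departures. If another exit is open, the count may barely move. Here the target is the cargo, VHL is the sorting route, and CRBN supplies the tubules. A small gap could lead us to reject the linker that uses VHL best.

You might still expect every epimer to be somewhat weaker. But an epimer can tie with its parent, or win, while VHL contributes substantially. The probable reason is that flipping one stereocentre raises intracellular exposure. You couldn't deduce that from the Golgi, and with evidence from just one pair, we can't predict these three gaps.

So rank the linkers by testing each unchanged parent in matched wild-type and VHL-knockout cells, comparing potency and maximal rate. For each pair, also measure CRBN tracer displacement in live and lysed cells. Given equal lysed IC50 values, a lower live-to-lysed ratio for the epimer suggests that it enjoys an exposure advantage.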